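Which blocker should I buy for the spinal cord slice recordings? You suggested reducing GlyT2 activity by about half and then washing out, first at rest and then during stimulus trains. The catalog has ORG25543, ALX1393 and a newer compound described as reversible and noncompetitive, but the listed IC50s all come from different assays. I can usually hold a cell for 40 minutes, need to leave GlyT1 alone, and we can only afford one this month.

I'd buy the newer reversible, noncompetitive compound, provided its data show washout within about ten minutes and little GlyT1 inhibition. Ask the supplier for those data, since the listed IC50s aren't comparable.

- ORG25543 is selective but practically irreversible within your recording, so it suits experiments without washout.
- ALX1393 is the reversible fallback, but it inhibits GlyT1 at micromolar concentrations, so keep the dose low.

Pilot roughly one, three and ten times the functional IC50, comparing against a maximal effect, because slices often need more drug. Allow five minutes for baseline, fifteen for application and twenty for washout. Test rest and trains in separate cells, with vehicle controls, since depleted vesicular glycine can mimic failed washout.

Despite the noncompetitive label, half block at rest could deepen during trains if rising glycine enriches a conformation the compound prefers. That is uncertain for GlyT2, so also ask for IC50s at low and high glycine in the same assay.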